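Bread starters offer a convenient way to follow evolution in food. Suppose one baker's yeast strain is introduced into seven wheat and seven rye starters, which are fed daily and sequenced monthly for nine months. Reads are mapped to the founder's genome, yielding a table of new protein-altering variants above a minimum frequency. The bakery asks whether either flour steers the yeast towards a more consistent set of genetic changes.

A variant glimpsed in one month counts as much in a pooled gene list as one that stays all year. Such transients are often unique to a starter, so they lower the Jaccard index, the number of genes two starters share divided by the number mutated in either. If rye samples yield more stray calls, rye will seem less consistent even when its lasting changes are equally repeatable. Neither a minimum frequency nor a chance-overlap correction reliably removes this effect.

The remedy is to run the comparison twice. First use every variant. Then keep only variants found in at least two months in the same starter, and rebuild the gene lists from those. Each time, subtract the mean index among rye pairs from that among wheat pairs, and shuffle flour labels among starters to obtain a P value.

Present both differences, alongside counts of transient-only genes by flour, coverage and sequencing run. The filtered result speaks to lasting change, and a gap that survives cannot be due solely to transients. Check whether restoring abundant variants new in month nine alters it.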